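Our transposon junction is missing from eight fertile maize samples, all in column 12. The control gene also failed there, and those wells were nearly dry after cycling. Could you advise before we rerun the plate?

This looks like evaporation from a poor seal along the plate edge. With the control gene failing too, those eight are failed reactions, so score them as missing data. They say nothing about whether the plants carry the insertion.

Rerun just those eight, plus any neighbors that lost volume or gave faint bands, in interior wells or capped strip tubes. Use the same DNA and cycling program with fresh master mix, and include a known carrier, a noncarrier and a water control. The rest of the plate can stand wherever the controls worked.

Press the film down with a roller or paddle, especially along the edges, and spin the plate briefly. Check that the heated lid is at about 105°C and clamps firmly. If you were using 10 µl reactions, 20 µl is more forgiving. Before the next full plate, you can cycle a sealed plate of water. If column 12 dries again, try a compression pad, heat seal or another cycler.

If the volume holds but the control still fails, try the DNA at a 1:10 dilution to relieve inhibitors, then re-extract if needed. Only a sample with a good control band and no junction counts as negative, and I'd confirm any such fertile plant from fresh tissue.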